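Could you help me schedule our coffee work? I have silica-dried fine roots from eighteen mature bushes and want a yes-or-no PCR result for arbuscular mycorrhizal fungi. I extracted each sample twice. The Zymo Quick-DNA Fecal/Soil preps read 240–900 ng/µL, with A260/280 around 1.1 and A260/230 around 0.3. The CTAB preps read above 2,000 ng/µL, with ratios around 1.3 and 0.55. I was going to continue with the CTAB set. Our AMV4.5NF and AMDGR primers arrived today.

Start with the kit preps, and let a trial PCR decide. Their ratios look worse, but they have passed through an inhibitor-removal filter, and ultraviolet-absorbing residues need not inhibit Taq after dilution. CTAB preps with slightly better ratios can fail, through inhibition or because inflated readings lead to excessive dilution.

1. Dilute each kit prep by its reading divided by 20, which means 12–45-fold for yours. The readings probably overstate the DNA, but this short, multicopy target needs little.
2. Use 2 µL in a 25 µL Taq reaction with 1 µM of each primer.
3. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
4. Accept a distinct band near 300 bp if the no-template control is blank.
5. For failures, try more and less template, and spike with amplifiable DNA to distinguish inhibition from scarce target.

I expect bands, though the evidence is limited and does not cover weakly colonised roots. Sequence a product to confirm its identity.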